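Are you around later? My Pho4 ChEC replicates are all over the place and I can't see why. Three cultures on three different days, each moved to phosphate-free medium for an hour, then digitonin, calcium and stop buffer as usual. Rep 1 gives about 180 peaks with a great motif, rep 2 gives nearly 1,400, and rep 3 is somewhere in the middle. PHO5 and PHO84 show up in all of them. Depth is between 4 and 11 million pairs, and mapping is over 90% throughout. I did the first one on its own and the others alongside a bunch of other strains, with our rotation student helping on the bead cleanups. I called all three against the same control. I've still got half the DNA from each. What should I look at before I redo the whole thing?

My best bet is that reps 2 and 3 digested for longer because you were juggling strains. Extra seconds add cuts at open promoters while strong targets like PHO5 and PHO84 persist, so rep 1 may be your cleanest.

Rule out depth first by downsampling all three to 4 million pairs and calling peaks again. If the counts converge, you may have nothing to redo. Otherwise, check whether rep 1's peaks are the strongest in the others. If so, and the extras lack the motif and track free MNase signal or open promoters, or cluster near strong sites, overdigestion is likely. Such peaks may be nonspecific even if they exceed free MNase, so don't count them without independent evidence. Extras with good motifs point instead to stronger induction, perhaps from better phosphate washout or longer waits.

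Next, run the leftover DNA on a TapeStation and compare it with your sequenced insert sizes. If it was saved before the beads, differing profiles implicate digestion, while similar profiles with different inserts implicate cleanup. For a cleanup problem, just remake all three libraries together with one bead ratio.

Overdigestion can't be undone, but if the top sites agree you can use the reproducible set, selected by IDR. If you do repeat, stagger the starvations and calcium additions, take 30 and 60 second samples into preloaded stop tubes, and run a matched free MNase control each day. Call sites from the 30 second samples if known targets are clearly enriched.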